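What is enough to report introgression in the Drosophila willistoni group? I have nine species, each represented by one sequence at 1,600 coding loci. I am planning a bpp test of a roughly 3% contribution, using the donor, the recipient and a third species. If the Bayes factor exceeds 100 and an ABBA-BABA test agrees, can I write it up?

You could end up announcing an event that all nine species strongly reject. With single sequences, weak introgression can gain or lose decisive support as species and other modelled events change, even when triplets and summary tests agree.

Run three, about five and all nine species with constant priors. Fit the larger sets with and without other major events, retaining their lineages. This hasn't been weighed against other checks, and only flags disagreement. Write it up as introgression if every Bayes factor exceeds 100, and as unresolved if the verdicts conflict.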